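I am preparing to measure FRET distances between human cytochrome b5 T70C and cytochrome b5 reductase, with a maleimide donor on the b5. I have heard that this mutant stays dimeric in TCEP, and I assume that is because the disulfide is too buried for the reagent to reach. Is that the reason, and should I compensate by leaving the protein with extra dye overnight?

The dimer does survive TCEP, but burial is only a conjecture, and the trouble could lie in how the treatment is done. Extra dye overnight labels lysines and the amino terminus, giving you distances from the wrong places.

Use 10 mM DTT, which reduces this dimer, for 30 minutes at room temperature. Desalt well, confirm monomer by nonreducing electrophoresis, and label without delay using fivefold dye for two hours. Map the tryptic peptides by tandem mass spectrometry, and calculate distances from the preparation that has donor solely on Cys70.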